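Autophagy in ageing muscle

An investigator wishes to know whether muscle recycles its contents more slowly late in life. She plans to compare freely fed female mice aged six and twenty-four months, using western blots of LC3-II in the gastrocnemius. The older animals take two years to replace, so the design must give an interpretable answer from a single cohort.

LC3-II abundance alone cannot give a turnover rate. Flux is estimated by injecting colchicine (0.4 mg/kg intraperitoneally, once daily for two days) and subtracting the signal of age-matched vehicle controls. Fed mice generally show an increase, although laboratories disagree in their findings. Where the reference animals show none, similar values at both ages are no evidence of preserved autophagy.

The essential preliminary is therefore a pilot in young, fed females, blotted with loading and positive controls. A clear increase supports a fed design. A flat result calls for a review of detection, drug delivery and group size. It never justifies a larger dose, since 0.6 mg/kg can be lethal.

Fasting during treatment restores accumulation in the tibialis anterior of males aged four to five months. It measures induced flux, however, and causes substantial weight loss. Neither its success nor its safety can be assumed in old females. If a technically sound pilot stays flat, report basal flux as unresolved, and approach fasting only through a separately approved, closely monitored pilot with water and humane endpoints. If the young females respond, study both ages fed.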